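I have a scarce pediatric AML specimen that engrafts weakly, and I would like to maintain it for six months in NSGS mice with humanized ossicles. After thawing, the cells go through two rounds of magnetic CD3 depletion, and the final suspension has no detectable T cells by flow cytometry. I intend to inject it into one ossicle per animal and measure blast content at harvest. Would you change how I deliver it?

Most people would inject straight into the ossicle, and here that is reasonable. Trouble arises when unsorted, weakly engrafting AML is injected locally with only brief OKT3 antibody treatment, because surviving T cells can cause graft-versus-host disease before leukemia develops. Those preparations should go intravenously. You have physically removed the T cells, so keep your route, monitor welfare as usual, and analyze the ossicle separately from mouse marrow. Evidence on T-cell control is sparse and differs among laboratories, so confirm yours by including CD3 in monthly blood stains.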